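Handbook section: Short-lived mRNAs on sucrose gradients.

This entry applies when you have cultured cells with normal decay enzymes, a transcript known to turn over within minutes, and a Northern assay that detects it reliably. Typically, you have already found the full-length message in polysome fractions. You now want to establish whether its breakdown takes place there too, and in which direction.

1. Measure the half-life, because it sets the treatment time.
2. Add actinomycin D (5 µg/mL) and wait about one half-life. This is the decisive step. Arresting ribosomes alone leaves fragments overshadowed by newly made mRNA, whereas a shutoff lets decay proceed without replenishment. One half-life sacrifices half the intact message, and four sacrifice about 94%.
3. Add emetine (100 µg/mL) on top for ten minutes, so that ribosomes cannot run off.
4. Lyse in hypotonic buffer containing 0.2% Triton X-100 and spin the cleared extract through 15–40% sucrose to separate the polysomes.
5. Probe both ends of the coding region separately, since 5′ to 3′ decay leaves fragments bearing only the 3′ part.
6. Run shorter-shutoff and emetine-only samples, because the timing rests on limited evidence. Adopt the condition with the greatest share of fragments, usable signal and an unchanged polysome trace.

Report results qualitatively, as enrichment distorts abundance. Long 3′ UTRs make fragments hard to resolve. The procedure is untested for stable mRNAs, where prolonged shutoff could disturb translation.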